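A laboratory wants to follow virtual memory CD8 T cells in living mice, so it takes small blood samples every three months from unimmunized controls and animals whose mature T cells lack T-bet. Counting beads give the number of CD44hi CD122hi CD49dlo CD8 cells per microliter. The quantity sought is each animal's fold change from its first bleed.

Each count is G = V + R, where V represents Ly49− virtual memory cells and R represents Ly49+ CD8 Tregs. Setting f = R/G gives:

V₂/V₁ = (G₂/G₁) × (1 − f₂)/(1 − f₁).

The correction cancels only if f stays constant. Yet R is substantial and, unlike V, peaks in midlife and appears T-bet independent. Therefore, split the gate with anti-Ly49 clone 14B11 at every bleed and compare Ly49− counts.

The evidence is splenic and varies between laboratories, so first check Helios enrichment in Ly49+ blood cells.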